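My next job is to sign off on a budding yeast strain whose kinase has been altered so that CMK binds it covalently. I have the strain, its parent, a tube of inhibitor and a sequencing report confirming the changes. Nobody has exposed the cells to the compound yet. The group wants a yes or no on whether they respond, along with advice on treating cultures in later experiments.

Covalent binding sounds permanent, but cells keep making kinase. That may be why inhibition in liquid can start lifting within one division cycle, and why a growth curve could give me a false no. Sparse cells on drug agar can remain blocked for days, so plates will decide this.

I'll supplement cooled YPD agar with either 10 µM CMK or 0.1% DMSO. Both plates get both strains, matched for density and spotted in threefold steps down to single colonies. After two or three days at 30°C, I'll compare each strain with its solvent control. The parent should be unchanged. Inhibiting an essential kinase should leave little growth, while a nonessential one needs a deletion strain alongside and conditions that reveal its defect.

For cultures, I'll recommend measuring substrate phosphorylation 15 minutes after 20 µM CMK, or trying fresh doses every 20–30 minutes in both strains. Experience elsewhere is mixed and covers few kinases, so I'll compare liquid growth too and verify either schedule with blots from zero through 90 minutes.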